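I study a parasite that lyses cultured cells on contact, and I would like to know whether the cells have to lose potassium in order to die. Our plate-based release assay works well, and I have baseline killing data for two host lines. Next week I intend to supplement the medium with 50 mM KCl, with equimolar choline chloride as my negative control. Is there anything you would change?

Run a full dilution series of every salt and compare their potencies. Choline chloride and NaCl can themselves stop most killing at 50 mM, so your design could make a selective potassium effect look nonspecific.

Use six doublings ending at 50 mM added for KCl and both controls. Include potassium sulfate at half the molarity to supply equal potassium without chloride, and note your medium's basal potassium. Add the salts just before the parasites and read at about an hour. Parasite-free wells at each dose give you the background to subtract and reveal injurious doses to discard.

With unsupplemented killing set to 100%, fit killing = B + (100 − B)/(1 + (c/IC50)^h), where c is added cation, B the floor, h the slope and IC50 the half-inhibitory concentration. Report floors and confidence intervals. Selectivity is supported if each control's IC50 reliably exceeds that of KCl and the sulfate tracks KCl.

Do this in both lines, since the controls can change rank. The parasite also encounters the salts, so silence host channels and check that potassium loss precedes lysis before claiming a host mechanism.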